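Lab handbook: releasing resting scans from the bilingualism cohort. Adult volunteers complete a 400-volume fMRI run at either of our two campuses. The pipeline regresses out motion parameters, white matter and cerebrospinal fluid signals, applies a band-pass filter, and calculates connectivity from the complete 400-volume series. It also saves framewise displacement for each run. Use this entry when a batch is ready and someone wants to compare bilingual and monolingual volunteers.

Check these data against mean framewise displacement in the standard way. That measure is insufficient in pipelines that scrub frames, because connectivity can then depend on how much each person lost even when the remaining motion looks harmless. Such pipelines also need tests of scrubbed count and proportion retained. Ours uses the complete series, so there is no data loss to test.

1. Average each volunteer's displacement over the run. This summarises movement in the same frames that produced the connectivity, including the largest jolts.

2. Compute connectivity among 1,000 randomly chosen grey matter voxels. Keep the locations fixed so that each connection means the same thing in everyone.

3. Correlate every connection with mean displacement across volunteers, one campus at a time. Differences between scanners could otherwise masquerade as motion effects.

4. Shuffle the displacement values within campus and recalculate many times. Some correlations arise by chance, and this shows how large they should be.

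5. Measure the area lying under both the observed and shuffled density curves. Aim for more than 95%, the conventional sign that little widespread linear association with motion remains.

6. If a campus falls short, review the denoising and look at each volunteer's connectivity histogram. It should peak close to zero with a slightly positive mean, and a marked shift suggests leftover noise. Exclude corrupted images, normalisation failures that cannot be fixed, and motion more than three interquartile ranges above the sample's upper quartile, since a few bad scans can drive the correlations.

7. Repeat the check after any change. If passing would require many exclusions, improve the denoising, which preserves the sample.

8. Finalise the batch before comparing language groups, so that the result cannot steer your choices. Release it with the overlaps from before and after exclusions, remembering that a pass does not certify each connection.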